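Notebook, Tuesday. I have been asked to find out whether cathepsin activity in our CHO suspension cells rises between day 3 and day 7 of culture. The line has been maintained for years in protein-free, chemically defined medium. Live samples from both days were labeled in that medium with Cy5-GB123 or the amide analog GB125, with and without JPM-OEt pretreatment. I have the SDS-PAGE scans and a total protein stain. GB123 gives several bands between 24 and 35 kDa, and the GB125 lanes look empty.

My first thought is whether those empty lanes ought to be empty. When cells are labeled in serum, both GB123 and GB125 can label albumin without a warhead reaction. The signal survives SDS-PAGE and gives a strong band near 66 kDa, which is only weak with the quenched probe GB119. In that setting, I would expect a band in the amide lane and distrust lane totals.

These cells, though, were grown and labeled in protein-free medium. There is no serum or albumin supplement to carry into the lysate. A blank amide lane is just what I should see, and I can analyze the gel in the ordinary way.

1. I will look over the full scan for saturation and confirm that the GB125 lanes are at background from top to bottom. That establishes that the GB123 labeling depends on the warhead.
2. I will check that JPM-OEt suppresses the GB123 bands on both days, which establishes that they depend on protease activity.
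3. I will integrate each suppressed band, subtract local background, and divide by the total protein stain for its lane.
4. I will divide each day 7 value by the matching day 3 value to get the fold change. If those bands account for all the fluorescence, the background-corrected lane total will also serve as an overall summary.
5. I will calculate the ratios separately for each independent culture and report their spread. If these scans come from only one culture, I will call the result preliminary.

I see no reason to add a medium-only lane or to relabel washed cells, because there is no serum band to trace. Switching to GB119 would also gain me nothing here, and it could cost me the cathepsin B signal. The scans I already have are suitable, so I will start the densitometry today.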